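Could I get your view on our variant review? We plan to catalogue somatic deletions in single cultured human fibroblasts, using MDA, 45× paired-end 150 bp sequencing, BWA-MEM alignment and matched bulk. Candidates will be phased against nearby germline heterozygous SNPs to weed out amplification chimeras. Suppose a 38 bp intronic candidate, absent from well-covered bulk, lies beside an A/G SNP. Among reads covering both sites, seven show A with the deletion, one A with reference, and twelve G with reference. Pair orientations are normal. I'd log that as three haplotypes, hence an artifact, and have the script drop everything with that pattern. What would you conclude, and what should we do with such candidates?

The third haplotype here consists of one read. The other nineteen fit a real heterozygous deletion on the A chromosome, with G intact. An MDA error should leave intact A copies alongside the deleted ones, so the logic of the filter is reasonable, but an error in copying one original strand would typically affect half or fewer of the A reads. Seven of eight leans toward a real deletion, although uneven amplification can produce that ratio too.

Well-covered bulk makes a germline deletion unlikely, and both SNP alleles are present, so allelic dropout is not the explanation. Normal pair orientations argue against the common inverted MDA chimeras, while leaving same-strand events possible. None of these observations establishes that the lone A read actually came from an undeleted molecule.

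With a 38 bp deletion and 150 bp reads, it may well not have. When a read extends only a little past the junction, BWA-MEM can score clipping or a few mismatches above opening a long gap. If the breakpoints share a short repeat, a read from the deleted molecule can even match the reference perfectly for some distance into the deleted interval. A simple counter then calls it reference. A miscalled SNP base or template switch could also supply one such read, but the alignment problem is systematic. Your script could discard true deletions, increasingly so at higher depth, while producing a catalogue that looked very clean.

I would keep this as an unresolved, plausibly real candidate and replace the automatic exclusion. Have the script realign reads, including clipped bases, to both reference and deletion haplotypes, counting only independent fragments that clearly distinguish them and have a confident SNP base. If the A-reference read proves ambiguous or supports the deletion, retain the candidate as consistent with phasing. If it survives, flag the candidate as uncertain, and reserve rejection for sites where several convincing fragments establish the third haplotype.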